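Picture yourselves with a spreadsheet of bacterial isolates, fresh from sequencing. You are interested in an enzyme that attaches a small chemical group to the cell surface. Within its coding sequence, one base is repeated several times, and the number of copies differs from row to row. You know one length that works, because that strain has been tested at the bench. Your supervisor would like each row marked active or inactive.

Some rows will need a third answer. Add three bases and you keep the reading frame, certainly, but you have also put another amino acid into the enzyme, and that alone can stop it working. We don't know how often, since the evidence comes from one enzyme. So subtract the proven length from each observed length. Whenever you get a nonzero multiple of three, write "unresolved" and leave that row out of your active count. It gets promoted only when several independent isolates of that length actually make the product.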